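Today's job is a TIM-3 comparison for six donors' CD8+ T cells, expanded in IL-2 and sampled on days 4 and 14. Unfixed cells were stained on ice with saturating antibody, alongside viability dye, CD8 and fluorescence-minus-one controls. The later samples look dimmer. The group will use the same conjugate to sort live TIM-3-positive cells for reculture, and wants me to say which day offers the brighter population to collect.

Is there any reason to distrust the dimming? Older IL-2 effectors can carry much of their TIM-3 inside, so an intact-cell stain may go down while total protein goes up. That becomes a problem when someone uses the stain to judge how much protein a cell contains, or whether the protein still has a function.

Here the comparison is for a live sort with this very conjugate. The sorter will detect only what the antibody reaches on intact cells, which is exactly what these files record. An internal pool of any size would add nothing to that signal. Ordinary surface analysis answers the question, and I have no need for permeabilized samples or lysates.

I'll proceed in the normal way.

1. I'll confirm that detector settings and calibration were comparable across the two days, and check compensation.
2. I'll gate on lymphocytes, singlets, live cells and CD8+ cells, allowing for the larger size of early blasts.
3. I'll place the TIM-3 gate using each day's own fluorescence-minus-one control, since autofluorescence can shift during culture.
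4. I'll record the percentage positive and subtract the control median from each stained median.
5. I'll divide the corrected day 14 value by the day 4 value within each donor, and plot all six pairs.
6. I'll look at how cleanly the positive cells separate from background, because that affects where we can draw the collection gate.

If the first impression survives those checks, I'll recommend day 4. If the donors disagree, I'll show that instead of hiding it in an average. The group can multiply the positive fraction by their viable CD8+ count to estimate how many cells will be available before sorting losses. I'll label the plot "surface TIM-3" and send it over with the proposed gates.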